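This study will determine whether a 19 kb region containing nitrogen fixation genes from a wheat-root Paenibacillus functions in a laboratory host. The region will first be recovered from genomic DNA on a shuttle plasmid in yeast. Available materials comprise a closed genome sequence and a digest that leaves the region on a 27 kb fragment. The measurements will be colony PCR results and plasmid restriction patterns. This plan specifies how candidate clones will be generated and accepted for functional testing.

The decisive step is to position approximately 1 kb of homology on either side of the entire ADH1 promoter–URA3 cassette, with linearization between promoter and gene. End-joined vector will express URA3 and be eliminated by 5-fluoroorotic acid (5-FOA). Recombination at both arms will substitute the target for the cassette and permit growth.

Homology will not be placed between promoter and gene, because the roughly 130 bp allowance there forces the use of short hooks that may recover nothing. Counter-selection will be retained because long arms alone yield predominantly empty vector.

**Boundaries.** The captured interval will include the complete upstream regions of its outermost genes, so that promoter truncation is not mistaken for inactivity. Both arms will be amplified from within the 27 kb fragment and retain their chromosomal order and orientation.

**Construction.** Overlap PCR will remove any stuffer, leaving a short linker with a PmeI site, provided that neither arms nor backbone contain one. Any resident cassette will be deleted from the backbone. Overlap assembly will then produce the order left arm, promoter, linker, URA3, right arm.

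**Transformation.** Spheroplasts of a ura3 strain will receive 0.1–0.2 µg linearized vector and 2–4 µg digested genomic DNA. The medium will select for the backbone's yeast marker and contain 1 mg/ml 5-FOA.

**Acceptance.** Survival alone will not count as capture, regardless of colony number. A clone must be PCR-positive at both ends and the centre, and its recovered plasmid must match the predicted restriction pattern. A majority of empty vectors will trigger a test of the uncut construct for 5-FOA sensitivity.

**Reporting.** Colonies obtained, screened and confirmed will be reported as raw counts. No success rate is assumed, since the supporting evidence is scant and concerns another genus. Success will not be attributed specifically to arm length, whose effect has not been separated from that of arm position.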